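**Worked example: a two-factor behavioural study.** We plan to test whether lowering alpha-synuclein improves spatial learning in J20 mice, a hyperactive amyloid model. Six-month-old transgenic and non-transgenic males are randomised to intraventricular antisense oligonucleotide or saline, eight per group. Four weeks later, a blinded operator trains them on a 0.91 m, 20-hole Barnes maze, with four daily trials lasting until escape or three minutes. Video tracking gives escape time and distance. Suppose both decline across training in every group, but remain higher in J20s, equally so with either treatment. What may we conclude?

I first ask what separates J20s from their controls besides learning, and the obvious thing is hyperactivity. It won't cancel between genotypes, because a restless mouse may cover extra ground or pass the correct hole without entering. Faster movement alone, however, would shorten escape time over the same route, whereas these mice take longer and travel farther. That indicates less efficient escape. Reluctance to enter could still contribute, so I would check distance to the first visit to the target, and search strategy, in the existing videos before calling the whole gap spatial.

For the treatment comparison, both J20 groups share the hyperactivity and the surgery, so those should largely cancel. The oligonucleotide could alter activity and hide a benefit, but it would have to offset that benefit in both time and distance, which respond differently to speed. I think that coincidence is unlikely.

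The remaining difference I am assuming is that the treated brains actually contain less alpha-synuclein. Four weeks is a reasonable interval for an effective oligonucleotide, but I would measure the protein before extending a conclusion about the treatment to its target.

I conclude that all groups improved with training, that J20s performed worse, consistent with impaired spatial learning, and that the oligonucleotide gave no detectable rescue. With knockdown confirmed, this means that lowering alpha-synuclein by that amount for four weeks did not measurably improve acquisition in six-month-old males. Eight per group leaves room for a modest benefit, and the result does not address females, earlier treatment or memory retention.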